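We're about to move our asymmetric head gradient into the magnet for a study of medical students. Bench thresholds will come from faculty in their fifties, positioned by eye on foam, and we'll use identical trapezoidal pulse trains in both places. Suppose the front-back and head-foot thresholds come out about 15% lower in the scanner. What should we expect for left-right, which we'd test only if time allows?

People usually worry about waveform differences first, but your identical pulse trains remove those. I'm more concerned about applying one correction to responses that arise in different parts of the body. A change of placement or population can shift one response far more than the rest, so there may be no common factor.

Your faculty will probably sit short of full depth, since their shoulders allow error in only that direction, and your students are decades younger. Both differences matter most for left-right. Subtracting 15% would probably leave its limit too high, and students would get unexpected twinges in the nose and forehead.

Be prepared for a drop about twice as large, although that size rests on a single coil. This face-stimulating axis can fall well below bench and simulated thresholds when the others are fairly close. Its threshold increases especially quickly with age, and by something like 20 mT/m for each centimeter footward.

Move it to the front of the schedule. Test 20–30 people of the students' ages in the real RF coil, fully inserted, and measure glabella-to-isocenter distance on localizers. Step up to first sensation at several rise times. Bringing the faculty back would check your setup, but would keep their age bias.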